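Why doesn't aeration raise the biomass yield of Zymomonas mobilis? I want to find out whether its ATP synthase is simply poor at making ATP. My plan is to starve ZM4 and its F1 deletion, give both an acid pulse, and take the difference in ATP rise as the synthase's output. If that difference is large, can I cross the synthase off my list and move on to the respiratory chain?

Best answer: Don't clear it on that number. Starved ZM4 lacking F1 stays flat after acid, but also shows only a weak fold rise after glucose, which needs no synthase. It may therefore understate the background. The FO deletion responds to both, and its acid response is unexplained.

Run both deletions if available, subtracting neither. Give all your identically starved strains a parallel 5 mM glucose pulse, comparing absolute ATP per biomass before and after. A smaller rise to a lower level than wild type flags an impaired blank. Call the acid response consistent with synthase activity, and keep the synthase on your list.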